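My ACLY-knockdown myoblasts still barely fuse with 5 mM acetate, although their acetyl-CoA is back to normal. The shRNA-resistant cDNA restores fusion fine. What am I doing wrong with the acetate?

Probably nothing. The acetate restored total acetyl-CoA and the cDNA shows the defect is on target, so fusion likely needs something acetate isn't supplying.

My first guess is nuclear acetyl-CoA, since ACLY and acetate may feed different pools that whole-cell measurements can't separate. Check H3K27ac, ideally at the myogenin and myomaker promoters, 24 to 48 hours into differentiation. If it stays low, try nuclear-targeted ACSS2 with and without acetate. Include control cells, since extra ACSS2 could help or hurt differentiation.

Alternatively, 5 mM may itself inhibit fusion. Run 0, 0.5, 1 and 5 mM sodium acetate, refreshed daily, on both control and knockdown cells, and lower the dose if controls suffer.

If both look fine, suspect citrate buildup or lost cytosolic oxaloacetate, neither of which acetate corrects. Measure citrate and aspartate, and try catalytically dead ACLY, which should rescue only if the role is nonenzymatic.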